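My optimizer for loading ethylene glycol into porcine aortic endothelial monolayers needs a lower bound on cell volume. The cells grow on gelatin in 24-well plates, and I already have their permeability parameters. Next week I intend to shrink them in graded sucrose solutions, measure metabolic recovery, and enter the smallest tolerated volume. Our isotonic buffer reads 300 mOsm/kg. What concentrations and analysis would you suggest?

The change that matters most is adding a matching NaCl arm. Although sucrose avoids extra ions, attached endothelial cells can fare worse in it than in salt of equal nominal osmolality. Your optimizer would treat all that loss as volume injury. Switching entirely to salt could instead permit conditions that are unsafe with sugar. Labs disagree about this effect, so let your own plates show whether it occurs.

1. Use the same HEPES-buffered saline, with calcium and magnesium, for both arms. Set targets every 500 mOsm/kg from 500 through 4000.
2. Solve for molality m using target Osm/kg = 0.3 + m(1 + 0.095m) for sucrose. For salt, use 0.3 + 1.85m, raising the coefficient toward 2.0 at the top. Assuming ideal sucrose would put your highest level about 30% too high.
3. If you blend stocks, estimate the result as (V₁w₁M₁ + V₂w₂M₂)/(V₁w₁ + V₂w₂). Here V is volume, M is osmolality, and w is density times water mass fraction. This neglects nonideality, so measure the final osmolalities.
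4. Assay with resazurin, expose the arms together for 15 minutes, and wash back into isotonic buffer. Assay again after a 24-hour culture.
5. Express each well's second reading relative to its first, then normalize to equally washed isotonic controls to get Y.
6. Estimate A, B and C for each arm from Y = A + (1 − A)/(1 + (ΔM/B)^C), where ΔM is osmolality minus 300 mOsm/kg.
7. Overlay the fits. A match supports volume injury, while a gap calls for repeat osmometry and a check for lifted cells.
8. Pick a level at which neither arm has declined appreciably. If that were 1500, your bound would be 300/1500, or 20% of isotonic osmotically active volume.

Validate the resulting ethylene glycol schedule from start to finish. Its swelling bound and toxicity require their own experiments.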